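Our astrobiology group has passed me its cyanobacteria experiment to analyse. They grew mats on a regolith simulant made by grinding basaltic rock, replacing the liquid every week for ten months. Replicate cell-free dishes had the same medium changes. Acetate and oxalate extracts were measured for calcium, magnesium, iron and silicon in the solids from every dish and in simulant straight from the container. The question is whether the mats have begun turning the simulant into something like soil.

Which sample is the right reference? The container looks like a natural zero, but its contents never went through ten months of medium changes. Ground basalt probably owes much of its initial yield to dust and damaged grain surfaces, and repeated leaching strips that contribution away. The unused simulant could easily give the highest numbers of all. If I subtracted it, I might conclude that nothing formed when the loss had merely outweighed the gain.

The cell-free dishes are the reference I need. For each reagent and element, I will correct for the reagent blank, scale to moles per dish, and take the difference between the mat and cell-free means, with its error. That tells me how the mats altered extractability relative to leaching alone. It does not give absolute mineral formation.

All three sets of values will appear as acetate-extractable or oxalate-extractable amounts. Before anyone writes about soil minerals, I want images of the grains and a comparison of extract ratios with the parent glass and minerals. Until then, that question stays open.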